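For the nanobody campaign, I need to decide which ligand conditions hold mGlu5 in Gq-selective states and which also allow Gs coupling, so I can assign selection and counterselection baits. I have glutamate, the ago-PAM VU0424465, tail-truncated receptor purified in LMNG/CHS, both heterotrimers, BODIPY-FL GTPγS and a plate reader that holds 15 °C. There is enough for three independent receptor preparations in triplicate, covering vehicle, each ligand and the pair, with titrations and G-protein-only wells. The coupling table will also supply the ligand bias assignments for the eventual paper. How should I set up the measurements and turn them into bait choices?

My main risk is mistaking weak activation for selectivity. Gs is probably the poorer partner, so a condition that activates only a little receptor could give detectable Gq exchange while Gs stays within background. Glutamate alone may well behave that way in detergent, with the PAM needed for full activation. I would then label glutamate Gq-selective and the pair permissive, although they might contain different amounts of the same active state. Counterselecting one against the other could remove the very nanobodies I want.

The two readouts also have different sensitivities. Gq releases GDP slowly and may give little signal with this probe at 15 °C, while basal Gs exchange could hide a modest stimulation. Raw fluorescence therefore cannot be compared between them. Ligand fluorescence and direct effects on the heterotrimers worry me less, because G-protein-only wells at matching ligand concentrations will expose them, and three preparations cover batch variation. All three preparations will sit in LMNG/CHS, however. Would a missing Gs response still be missing in a bilayer? General principles say only that a receptor's surroundings might alter its coupling. It took an experiment on mGlu5 to find that glutamate plus ago-PAM can look entirely Gq-selective in this detergent while still activating Gs in lipid. Support for that is narrow and the mechanism unknown, but I could spend a campaign on selectivity that depends on the micelle.

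I'll move part of each preparation into bicelles and test vehicle, each ligand and the pair at saturation with both heterotrimers in both environments. After subtracting G-protein-only initial rates, I'll compare Gs stimulation at matched Gq activity. A condition that still lacks Gs coupling in lipid becomes the selection bait, presented in lipid, with a Gs-permissive condition for counterselection. If Gs returns, I'll report its loss as dependent on the environment, assign no bias, and select on doubly liganded receptor against vehicle.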